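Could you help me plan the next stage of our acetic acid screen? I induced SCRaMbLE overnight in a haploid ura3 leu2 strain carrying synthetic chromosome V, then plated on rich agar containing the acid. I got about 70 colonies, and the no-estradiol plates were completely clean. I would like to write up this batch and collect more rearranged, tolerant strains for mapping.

Your plates selected for acid tolerance alone, so nothing required a colony to have experienced Cre activity. Cells that escape recombination are favored during induction, and your no-estradiol plates cannot count them. Be prepared for over half to be unrearranged, although that guide comes from sparse evidence with ethanol.

1. Check random colonies from this batch using primers on either side of loxPsym sites. Sequence several PCR negatives, looking at coverage and split reads.

2. Calculate p + (1 − p)q from the PCR-positive proportion, p, and the rearranged proportion of sequenced negatives, q. Publish the counts and uncertainty.

3. Before collecting more, put convergent URA3 and LEU2 genes, without start codons, between oppositely oriented wild-type loxP sites behind one promoter and start codon. Inversion makes cells heritably Leu+, and these sites will not recombine with loxPsym.

4. Choose your induction time by following switching and survival.

5. Select on leucine-free plates at the lowest acid dose that stops the parent. Expect few colonies, and genotype these too, because Leu+ does not guarantee a chromosomal change.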